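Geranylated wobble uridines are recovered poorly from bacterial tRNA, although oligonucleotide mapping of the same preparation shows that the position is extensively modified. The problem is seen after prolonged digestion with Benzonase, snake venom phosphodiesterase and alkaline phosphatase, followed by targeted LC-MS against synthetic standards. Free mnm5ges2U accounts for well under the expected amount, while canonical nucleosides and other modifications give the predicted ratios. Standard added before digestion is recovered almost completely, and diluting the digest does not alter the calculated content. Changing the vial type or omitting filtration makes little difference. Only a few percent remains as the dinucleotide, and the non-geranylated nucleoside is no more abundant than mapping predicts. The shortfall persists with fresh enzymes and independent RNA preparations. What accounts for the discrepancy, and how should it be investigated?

The missing material is most likely in a digestion product that your method does not monitor. With these enzymes, mnm5ges2U can emerge as the free nucleoside, a resistant dinucleotide with the neighboring uridine, and a product about 154 Da heavier than the nucleoside. That product apparently forms as the dinucleotide is cleaved, so little remaining dinucleotide does not prove full recovery. Its structure and yield are not established. Your spike shows that the free nucleoside survives and is detected, but does not test its release from RNA.

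I would investigate in this order:

1. Look for all three forms. Run the digest by high-resolution full scan in both polarities, extending the gradient to about 95% acetonitrile. Search the whole chromatogram for m/z 440.221, about 594.2 (initially ±0.2) and 746.247 in positive mode, or 2.015 lower in negative mode. Confirm by isotope pattern, modified-base fragments and absence from an enzyme-only blank. On a triple quadrupole, try a neutral loss scan of 136 Da for the geranyl group.

2. Vary enzyme dose and time, and see whether the total holds as the forms redistribute. Each needs its own response factor, so a sum assuming equal responses is only semiquantitative. A plateau in free nucleoside does not prove recovery.

3. If a gap remains, search for geranylated fragments of two to six residues and the monophosphate, 80 Da above the nucleoside. Give portions of a digest tenfold more phosphodiesterase, extra phosphatase alone, or buffer. Geranylthio is a leaving group, so also look for hydrolysis or amine substitution products.

4. Check the expected amount. Geranylated oligonucleotides can ionize better than their counterparts, inflating apparent occupancy. Compare UV areas or calibrate with synthetic oligonucleotides. Also monitor cmnm5ges2U and nm5ges2U, including their +154 products, if mapping did not distinguish the side chains.

The decisive control is to digest a known amount of geranylated oligonucleotide, synthetic or HPLC-purified from your mapping digest. Use it to validate any alternative, such as digesting heat-denatured tRNA with nuclease P1 (about 1 U per 10 µg, pH 5.3, 37 °C, 2 hours), then adjusting to pH 8 for phosphodiesterase and phosphatase. If recovery remains incomplete, report occupancy from calibrated mapping and treat the nucleoside value as a lower bound.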